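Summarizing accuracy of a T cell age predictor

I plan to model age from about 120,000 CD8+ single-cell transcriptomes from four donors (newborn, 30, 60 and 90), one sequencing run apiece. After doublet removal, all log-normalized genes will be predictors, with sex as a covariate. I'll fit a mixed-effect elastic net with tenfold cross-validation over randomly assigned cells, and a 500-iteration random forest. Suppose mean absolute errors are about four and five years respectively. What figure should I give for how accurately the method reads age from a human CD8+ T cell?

I have 120,000 cells, but only four ages, each tied to one person and one sequencing run. Randomly assigning cells to folds means every test cell has roughly 27,000 cells from its own donor in training. A model can score well just by recognizing the donor and returning that age.

Is that shortcut strong enough to matter? With all genes available, genotype-dependent expression, infection history, expanded clones, ambient RNA and run depth should make four samples easy to separate. That could account for the whole result. Real ageing signals, such as loss of naive cells, are surely present, but I can't separate their contribution. Neither a sex covariate nor a donor random effect breaks the confounding, and the forest's agreement adds little because it has the same shortcut.

So I can't give any figure for accuracy in a new person, and I'd expect the error to be considerably larger. I'd report four and five years only as errors on held-out cells from the four training donors. Leaving one donor out would be a useful diagnostic, but too unstable for an estimate. For that I need dozens of donors across ages, mixed across runs, with whole donors held out.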